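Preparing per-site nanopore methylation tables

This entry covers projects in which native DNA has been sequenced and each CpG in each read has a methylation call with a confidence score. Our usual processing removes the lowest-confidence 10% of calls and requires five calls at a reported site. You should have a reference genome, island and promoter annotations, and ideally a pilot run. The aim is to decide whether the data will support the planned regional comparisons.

1. **If there is no pilot, allow for losing about 10% of island sites beyond normal coverage gaps.** This applies near 36x with R10.4.1 and a Dorado/Remora-like pipeline. Models based on average depth predict under 1% because they miss the concentration of failures at particular sites. The allowance is provisional, as little evidence supports its exact size.

2. **With a pilot, save total calls N and passing calls V at every site.** Apply a single genome-wide threshold and the project's final strand treatment, so that the counts describe the analysis you will actually run.

3. **Tabulate losses by context, and never skip this step.** Divide the number of sites with N ≥ 5 and V < 5 by all sites in that context. Give N < 5 its own column, because it has a different cause. Include islands, GC-content bins, and CpG-rich and CpG-poor promoters, separated at an observed-to-expected CpG ratio of 0.6. A whole-genome total dilutes the damage in GC-rich regions.

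4. **Base power on the V values seen in your targets.** A healthy mean can conceal many nearly empty sites.

5. **Flag reported sites whose (N − V)/N exceeds the overall discard fraction, then rerun without them.** Chance explains many flags, but these sites can be less trustworthy as a group.

6. **Where losses affect the question, trial a relaxed threshold or an alternative caller.** Additional reads will probably be ambiguous at the same places. Check accuracy after any change, since one caller's success at difficult sites does not validate another's unfiltered output.

7. **Examine lost, flagged and unflagged sites separately against available bisulfite data.** An overlap-only comparison omits the missing sites. These seem to lean unmethylated, which may bias regional averages upward.

8. **Repeat after changing model, chemistry or strand pooling.** Loss rates may not transfer. Use a random-thinning shortcut only after confirming that per-site failure counts look binomial.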